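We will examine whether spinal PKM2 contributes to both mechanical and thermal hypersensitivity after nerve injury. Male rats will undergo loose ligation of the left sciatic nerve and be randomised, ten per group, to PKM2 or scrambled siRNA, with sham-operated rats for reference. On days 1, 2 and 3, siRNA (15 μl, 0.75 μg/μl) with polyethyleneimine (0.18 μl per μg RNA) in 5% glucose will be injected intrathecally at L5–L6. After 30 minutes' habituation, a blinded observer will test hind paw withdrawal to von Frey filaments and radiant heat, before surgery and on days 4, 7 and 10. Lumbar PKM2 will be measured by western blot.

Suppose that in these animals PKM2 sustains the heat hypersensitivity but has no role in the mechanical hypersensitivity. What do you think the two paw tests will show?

Each injection puts about 11 μg of siRNA, complexed with about 2 μl of polyethyleneimine reagent, into lumbar cerebrospinal fluid. Some will drift rostrally, some will stick to meninges or reach dorsal root ganglia, and some will be degraded in endosomes. Three daily doses are nevertheless a reasonable way to obtain partial lumbar knockdown. Existing PKM2 must then turn over, and the siRNA will gradually be lost, so I'd roughly expect the strongest suppression around days 4 to 7, with possible recovery by day 10. Your blot will average affected and unaffected cells.

The material that misses its target could irritate the cord or roots, and repeated punctures could dull sensation or weaken withdrawal. However, scrambled controls receive the same injections, carrier and RNA load. To mimic relief, impairment would have to be specific to the PKM2 siRNA and large enough to hinder a simple reflex. That is unlikely with brief, partial knockdown, particularly as mature neurons rely largely on PKM1. General weakness would also tend to affect both tests, so continued withdrawal from light filaments would argue strongly against it.

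Finally, the spinal signal becomes a paw movement. The tests share their motor output, but heat and touch hypersensitivity involve partly separate afferents and spinal circuits, so relieving one need not relieve the other. Both should be developing by day 4 and well established by day 7, leaving room to see a difference.

I expect scrambled-treated ligated rats to show shorter heat latencies and lower von Frey thresholds in the left paw than shams. PKM2 siRNA should lengthen heat latencies towards sham values, probably incompletely, most clearly on days 4 and 7 and perhaps less by day 10. Von Frey thresholds should remain about equally low in both ligated groups throughout, despite reduced PKM2 on the blot.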